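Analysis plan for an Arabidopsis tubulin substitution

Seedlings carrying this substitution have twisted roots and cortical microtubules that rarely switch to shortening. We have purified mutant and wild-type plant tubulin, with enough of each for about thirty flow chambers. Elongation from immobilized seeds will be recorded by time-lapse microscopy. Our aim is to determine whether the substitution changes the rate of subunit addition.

We will locate each protein's usable range separately. A single shared concentration could mislead us, because rare catastrophes suggest a mutant that favors assembly and might polymerize away from seeds at wild-type loadings. After establishing the wild-type range, we will dilute pure mutant from there to roughly tenfold lower.

The primary analysis will fit v = kC − b to growth rate v at several total concentrations C, using independent repeats. We will compare k, the apparent on-rate, whether or not the ranges overlap, and compare rates directly only at shared concentrations. Extrapolated intercepts will not determine loading.

If no pure-mutant concentration is usable, we will compare equal-parts blends of mutant and wild type against wild type at matched totals. Each blend's wild-type share will be below its growth threshold, which we will verify by running the largest share alone. Growth in blends but not in that control will indicate a mutant contribution. Because blending has only narrow support from yeast, this analysis will be exploratory and will not estimate pure-mutant kinetics.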